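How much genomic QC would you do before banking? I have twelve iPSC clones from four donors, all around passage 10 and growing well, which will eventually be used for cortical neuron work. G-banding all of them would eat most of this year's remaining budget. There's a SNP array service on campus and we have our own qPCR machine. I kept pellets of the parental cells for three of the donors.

I'd run SNP arrays on all twelve clones and the three parental pellets, and save G-banding for the lines you end up using. Arrays detect aneuploidy, smaller copy number changes and copy-neutral loss of heterozygosity, and they confirm donor identity. They miss balanced rearrangements and mosaicism below roughly 10 to 20%.

- Freeze a few vials of every clone now, taking DNA and a mycoplasma sample at the same passage so the results describe what you banked.
- Compare each clone with its parent. Set aside those with aneuploidy, large acquired changes, or new variants affecting neurodevelopmental or cancer genes. Look particularly at 1q, 12p, 17q, 18q and 20q11.21, whose gain can impair neural differentiation.
- For the fourth donor, compare the clones with each other. Shared variants were probably there before reprogramming, and saliva or blood DNA would help confirm that if you can get it.
- Use qPCR for recurrent gains about every ten passages, and check vector clearance before making the master bank.

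If fifteen arrays cost too much, screen all twelve by qPCR, then array the best two per donor and keep the rest frozen. When funds allow, G-band one or two working clones per donor, ideally before long differentiations. Repeat the array after any editing or single-cell cloning, or if a line suddenly starts growing faster.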